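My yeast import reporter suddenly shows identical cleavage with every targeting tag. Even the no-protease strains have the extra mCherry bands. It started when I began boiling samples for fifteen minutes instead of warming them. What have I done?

You've almost certainly split mCherry by boiling it. Its mature chromophore contains a heat-labile bond that hydrolyses, giving fragments of roughly 20 and 7 kDa, plus whatever is fused to each end. That needs no protease, so it looks the same with every tag.

Go back to your old warming step, or try 10 minutes at 50 to 60 °C in SDS sample buffer. To confirm, split a fresh no-protease lysate and run warmed and boiled aliquots side by side. Already boiled samples can't be rescued, but your strains should be fine.

If you started boiling to improve extraction or stop proteolysis, or bands persist with warming, harvest into 10 to 20% TCA and bead-beat, then neutralise the pellet and warm it in sample buffer.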